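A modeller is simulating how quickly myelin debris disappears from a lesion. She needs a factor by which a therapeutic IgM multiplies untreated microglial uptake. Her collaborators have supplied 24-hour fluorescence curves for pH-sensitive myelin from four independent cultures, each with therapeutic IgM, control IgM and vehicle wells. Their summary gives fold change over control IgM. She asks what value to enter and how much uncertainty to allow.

The factor follows from how the signal arises. In a given culture, let basal uptake be u and fluorescence per unit of myelin be k. The background-subtracted curve area for vehicle is then V = ku. If the therapeutic and control antibodies multiply uptake by f and g, their areas are T = kuf and C = kug.

It follows that T/V = f, C/V = g and T/C = f/g. The model needs f, whereas the summary supplies f/g. These agree only if the control is inert, and control IgM can suppress uptake. Supposing g were 0.8, the summary would inflate the factor by 25% and predict faster clearance even for an inactive treatment.

She should calculate ln(T/V) per culture and enter exp(mean). With four cultures, the 95% interval is exp(mean ± 3.18 × SD/2). Increased uptake is supported only if that interval lies above 1, and specificity additionally requires the same of T/C.

Evidence for suppression rests on a single control product, so she should estimate g from these plates and report all three ratios.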